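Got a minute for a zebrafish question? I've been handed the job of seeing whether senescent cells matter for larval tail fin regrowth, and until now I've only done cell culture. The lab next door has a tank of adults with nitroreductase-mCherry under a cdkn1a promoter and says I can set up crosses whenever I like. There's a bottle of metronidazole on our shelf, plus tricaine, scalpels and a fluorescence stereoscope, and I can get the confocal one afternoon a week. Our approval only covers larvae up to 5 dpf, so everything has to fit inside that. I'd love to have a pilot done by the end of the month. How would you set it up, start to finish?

I'd amputate at 2 dpf, ablate from the time of cutting and measure just before 120 hpf. Use week one to practise and confirm that mCherry appears at the wound, and how soon, then run three clutches.

1. Outcross carriers to wild types, pulling dividers in the morning. Raise embryos in E3 at 28.5°C.
2. At 48 hpf, dechorionate and sort by mCherry. If it's too faint, genotype afterwards.
3. Allocate 20 larvae each to carriers and negative siblings, with and without metronidazole. Treated negatives reveal drug toxicity. Keep some uncut larvae alongside.
4. Anaesthetise in 0.016% buffered tricaine, cut just beyond the notochord, photograph and house individually.
5. Add fresh 5 mM metronidazole straight away, since the cells may matter most early. Use 0.2% DMSO in every group. Protect from light and replace daily, photographing each time.
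6. Book the confocal for 24 hours after cutting to confirm cell loss. If ablation is poor, try 10 mM. Ask which nitroreductase they have, since NTR 2.0 needs 1 mM or less.
7. Photograph, euthanise and fix before your cutoff. Measure fin area beyond the notochord blind, and test whether metronidazole affects carriers more than siblings.

If ablation stays poor, one transgene copy may be too little, so incross carriers and compare the brightest larvae (likely homozygotes) with dimmer ones. Copy number and early dosing can matter in mouse skin, though not consistently, so check both in your fish before trusting a negative result.

Because cdkn1a also marks temporarily arrested cells, stain some larvae for senescence-associated β-galactosidase before calling them senescent. If the wound shows no reporter signal, try a slightly more proximal cut, if your approval allows.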